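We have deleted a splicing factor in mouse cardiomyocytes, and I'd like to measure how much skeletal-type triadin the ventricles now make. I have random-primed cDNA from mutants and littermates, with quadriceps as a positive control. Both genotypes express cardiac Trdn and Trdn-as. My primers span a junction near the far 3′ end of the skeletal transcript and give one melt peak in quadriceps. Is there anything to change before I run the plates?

Yes, replace the primers. In heart, the Trdn-as promoter also drives a non-coding sense RNA that splices its own unannotated first exon onto the distal skeletal exons. Your pair amplifies it too, which should raise the littermate baseline and shrink the apparent induction. A clean quadriceps result cannot expose this. Anchor the forward primer upstream of that promoter, in the last shared sequence around exon 8, and amplify across the splice into skeletal-specific exons 9–10, avoiding the cardiac terminal sequence. This also detects TRISK51, so check protein size before claiming TRISK95.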